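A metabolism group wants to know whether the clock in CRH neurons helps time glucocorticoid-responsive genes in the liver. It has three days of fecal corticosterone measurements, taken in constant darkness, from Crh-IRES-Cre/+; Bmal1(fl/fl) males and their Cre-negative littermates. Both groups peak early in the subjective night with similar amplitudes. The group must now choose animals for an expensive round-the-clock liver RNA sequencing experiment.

**Why breed Crh(Cre/Cre); Bmal1(fl/fl) mice before sequencing?** One Cre copy leaves BMAL1 in paraventricular CRH neurons and corticosterone rhythms intact, so unchanged liver profiles would say nothing about this clock.

**How are the animals and their controls obtained?** Intercross the existing Cre-positive mice and genotype both Crh alleles. Also raise Crh(Cre/Cre); Bmal1(+/+) controls to reveal knock-in side effects.

**What should be checked before livers are collected?** Co-stain CRH and BMAL1 at both Cre doses to confirm deletion, because results across labs are mixed and the requirement may not hold everywhere.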